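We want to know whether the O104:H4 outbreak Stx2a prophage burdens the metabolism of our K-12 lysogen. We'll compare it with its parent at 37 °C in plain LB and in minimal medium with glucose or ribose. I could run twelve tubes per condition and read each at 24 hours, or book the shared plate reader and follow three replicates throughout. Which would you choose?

Consider what a single late reading contains: everything that grew, minus everything that broke down. When cells harbour an element that can lyse them, the second quantity may be large, and may differ between environments. Replication cannot separate the two. Your twelve tubes could therefore give a very precise, but inflated, metabolic burden that includes cells killed by the prophage.

Book the reader. In LB this lysogen can double as fast as its parent, then crash soon after growth ends, finishing at roughly 10-30% of the parent's OD. Spontaneous induction is probably responsible. Stx2a phages vary widely in this respect, and 933W lysogens can release none detectable without an inducer.

From each curve, take the doubling time, peak and final OD. In every medium, also run qPCR for a phage gene and a chromosomal reference on the exponential starter and final whole culture. Calculate ΔCt as phage Ct minus reference Ct, and subtract the starter's ΔCt from the final one to get ΔΔCt. The fold increase is 2^(−ΔΔCt).

A large increase alongside falling OD supports induction. Look for your metabolic burden in the minimal media, and argue for a separate cost only if the growth defects there fail to track the copy increases.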